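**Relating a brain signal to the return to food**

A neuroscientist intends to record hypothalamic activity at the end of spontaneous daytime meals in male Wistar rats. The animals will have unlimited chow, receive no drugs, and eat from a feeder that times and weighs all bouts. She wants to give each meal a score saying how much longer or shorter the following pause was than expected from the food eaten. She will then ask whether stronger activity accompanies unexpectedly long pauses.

Calculate the expected pause from gut fullness, because every score inherits the errors in that expectation. The customary satiety ratio divides the first interval by the first meal's size. In freely fed male Wistar rats on chow in the light phase, it predicts waits less well than fullness does, and its errors could pass for a neural relationship if activity also tracks meal size.

Begin at x = 0 after a long pause and work through each animal's bouts:

x_start = max(0, √x_previous_end − 0.00055 × gap/2)²

x_end = x_start + grams eaten

The gap is the number of seconds since eating stopped. Pool the daytime meals and fit interval = a + b × x at meal end. Each meal's score is its observed interval minus its fitted interval.

A student might ask, "Can she count on that working in her rats?"

She can expect better predictions, since her strain, sex, diet and phase are those in which the advantage holds. She cannot expect precise ones, because waits scatter widely around the line. She should score against fullness and draw her conclusion from many meals in several rats.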